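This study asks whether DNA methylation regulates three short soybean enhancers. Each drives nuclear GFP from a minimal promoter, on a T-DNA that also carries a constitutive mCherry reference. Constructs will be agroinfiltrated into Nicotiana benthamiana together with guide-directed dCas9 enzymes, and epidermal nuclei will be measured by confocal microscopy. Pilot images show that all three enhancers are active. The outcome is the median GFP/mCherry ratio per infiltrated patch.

The primary contrast will use dCas9-TET1 demethylation, because the leaf may methylate incoming enhancers and so conceal any response to a methyltransferase. Central and terminal guides will be analyzed separately. Within leaves, we will compute R = (targeting/scrambled, active TET1) ÷ (targeting/scrambled, dead TET1), then test log R against zero with plants as replicates. Negative log values will indicate that methylation supports activity, and positive values that it represses activity. Methyltransferase results will be complementary. Since evidence for host methylation is thin, we will bisulfite sequence the reporters and classify nulls without a methylation change as inconclusive.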